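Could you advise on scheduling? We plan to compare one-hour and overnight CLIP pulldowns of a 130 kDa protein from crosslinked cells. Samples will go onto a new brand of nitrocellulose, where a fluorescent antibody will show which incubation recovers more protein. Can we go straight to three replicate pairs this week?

The antibody's heavy chain often obscures such blots, but at about 50 kDa it is far from your band. The unfamiliar support is more interesting, since solids can retain molecules they supposedly ignore. Beads holding vesicles, for instance, adsorb RNA that gets miscounted as cargo. Nitrocellulose can similarly keep non-crosslinked RNA, often about 8% of a CLIP image's signal, depending on the product.

To mislead you, though, that RNA must contribute to the measurement. Yours may well stay on the membrane, but your antibody reports protein, so it won't be counted. Go ahead with three independent lysates, splitting each between the two incubations. Run each pair on one blot, quantify within the linear range, and choose the incubation from the paired protein signals.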